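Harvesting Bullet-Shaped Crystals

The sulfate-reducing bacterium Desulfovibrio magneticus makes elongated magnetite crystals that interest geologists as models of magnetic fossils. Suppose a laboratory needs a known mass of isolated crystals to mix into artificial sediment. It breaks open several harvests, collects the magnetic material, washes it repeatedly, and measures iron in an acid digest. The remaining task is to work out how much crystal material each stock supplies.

Most workers would convert the iron directly to magnetite, trusting the magnet to have removed everything else. Yet an unopened cell containing crystals is also magnetic, and even dense sucrose may fail to exclude it. It brings along all its other iron, so a badly lysed harvest can appear the richest.

Begin by counting cells with a permeant DNA stain before and after breakage. The ratio of the second count to the first is u. Then calculate:

Measured iron / free crystal iron = 1 + ku/[f(1 − u)].

Here k is the recovery of cells relative to free crystals, taken as 0–1, and f is the fraction of cellular iron in magnetite. With equal recovery and f between 0.25 and 0.45, expect an excess of roughly 25–45% at 90% lysis, but only 2–4% at 99%. This species may have a lower f, which would enlarge the error.

The equation indicates plausible bias and is not a proven correction. Examine many low-magnification electron micrographs, and repeat mechanical disruption and purification if cells appear. Convert iron to mass once breakage is nearly complete and the stock is free of cells.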